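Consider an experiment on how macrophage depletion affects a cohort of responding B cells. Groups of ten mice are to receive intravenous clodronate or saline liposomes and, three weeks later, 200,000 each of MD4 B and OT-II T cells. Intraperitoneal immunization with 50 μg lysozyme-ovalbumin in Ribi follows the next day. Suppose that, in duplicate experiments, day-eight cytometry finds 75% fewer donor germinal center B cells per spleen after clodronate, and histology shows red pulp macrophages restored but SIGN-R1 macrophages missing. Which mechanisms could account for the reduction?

Your endpoint combines how many donor cells reach the spleen with how well they subsequently respond, so I would first consider seeding. Lymphocytes enter the white pulp through the marginal zone, which clodronate has disturbed. Poor entry would need to be severe, roughly fourfold if output scales with input, to explain everything. That seems unlikely after three weeks, and donor counts just before immunization would settle it.

The liposomes also kill dendritic cells and metallophilic macrophages and disturb marginal zone B cells. Dendritic cells are replaced quickly, but restored red pulp does not prove that the slower populations have recovered, so stain for CD169 and marginal zone B cells too. Direct drug toxicity to the donors is implausible because free clodronate clears from the circulation long before transfer.

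You might also wonder whether the transgenic cells are peculiar. MD4 cells have very high affinity and cannot switch their transgene, and precursor numbers are unnaturally high. These features could alter the size of the effect in a polyclonal response, but they are shared by both arms and would not create this difference.

The likeliest reading is therefore that the missing SIGN-R1 macrophages normally support the response. They could do so by capturing antigen for delivery to B cells and follicular dendritic cells, by responding to Ribi's microbial components with cytokines, or by organizing the marginal zone so that dendritic cells are positioned to prime OT-II cells into follicular helpers. Downstream, any of these could reduce germinal center entry, proliferation or survival, or divert cells toward plasmablasts. I would favor impaired T cell help, since MD4 cells capture soluble lysozyme very efficiently, but the day-eight count cannot distinguish these routes. Measure early MD4 antigen uptake and activation, dendritic cell position, and OT-II follicular helper numbers. Normal early B cell activation with rescue by preprimed helpers would place the defect in T cell priming.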